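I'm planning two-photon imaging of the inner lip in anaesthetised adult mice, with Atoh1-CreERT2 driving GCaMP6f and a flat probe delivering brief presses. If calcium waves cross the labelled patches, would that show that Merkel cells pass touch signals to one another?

**Best answer:** You are letting one marker name cells in a new location, where types missed by the original survey may share it. In fly embryos, Eagle supposedly marks four neural stem cells per half-segment, but the thorax has a fifth that gets mistaken for its neighbour.

Your impostors would be other epithelial cells, making their waves look like Merkel communication. So no, it wouldn't. In nearby oral epithelium this driver can label mostly non-Merkel cells, and compression can set off waves in such cells. I can only suspect the same of lip.

Try VGLUT3-Cre, remembering that it also labels some sensory neurons. Stain lip for GFP and keratin 8, and check that nearly all labelled cell bodies are double-positive. Count clusters separately, as only they are dependable in gingiva. Then analyse single cells from the validated group.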